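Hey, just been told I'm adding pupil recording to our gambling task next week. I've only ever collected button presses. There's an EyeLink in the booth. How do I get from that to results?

You'll need to send event markers to the EyeLink, slow the task enough for the pupil to respond, and compare cleaned traces between conditions. Ask whoever last used the booth for a working script and an hour's demonstration.

1. Connect your task using Pylink for PsychoPy or the Eyelink Toolbox for Psychtoolbox. SR Research's examples show how to record and save the EDF data file. Send a message with trial number and condition at every cue, choice and outcome.
2. Allow two to three seconds between choice and outcome, about three after it, and a jittered two to four between trials. Responses peak after a second or more.
3. Match brightness across conditions, especially win and loss feedback, because light effects dwarf cognitive ones. Use a grey background, steady moderate lighting and central stimuli, since gaze shifts distort measured size.
4. Record one eye at 500 or 1000 Hz with a chin rest. Calibrate and validate, ask people to skip mascara, and note whether you're saving area or diameter.
5. Convert the files with edf2asc and load them with MNE in Python or eyelinker in R. Interpolate blinks with about 150 ms of padding on each side, low-pass filter at 4 Hz, and downsample to 50 Hz.
6. Cut epochs from 0.5 seconds before to three seconds after each event, and subtract the mean of the 200 ms before it. Drop trials with over 30% missing data.
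7. Average within a window chosen beforehand, say one to two seconds after the outcome. You now have one number per trial to analyse much like reaction time. Around 40 trials per condition and 30 participants is a reasonable start.

If you can't slow the task, jitter the events and use deconvolution to separate the overlapping responses.

This week, run one colleague and take their data all the way to a plot. That catches missing markers while you can still add them.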